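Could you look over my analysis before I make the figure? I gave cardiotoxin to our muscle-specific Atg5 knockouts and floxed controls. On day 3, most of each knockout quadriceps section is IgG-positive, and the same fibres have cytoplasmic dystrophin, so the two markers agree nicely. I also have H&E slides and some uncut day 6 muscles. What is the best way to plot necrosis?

Rescore before plotting, because both markers can appear throughout autophagy-deficient muscle in fibres that apparently live. Using your H&E, move every positive fibre with ordinary size and shape, peripheral nuclei and no neighbouring infiltrate into a "leaky" category. Plot those separately from infiltrated, necrotic fibres, each as a percentage of all fibres.

Then cut the later muscles, since recovery is not established for your line. In the matching area, full-sized, IgG-negative fibres with peripheral nuclei and restored sarcolemmal dystrophin argue for survival. Small, centrally nucleated fibres with embryonic myosin mean the originals died.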